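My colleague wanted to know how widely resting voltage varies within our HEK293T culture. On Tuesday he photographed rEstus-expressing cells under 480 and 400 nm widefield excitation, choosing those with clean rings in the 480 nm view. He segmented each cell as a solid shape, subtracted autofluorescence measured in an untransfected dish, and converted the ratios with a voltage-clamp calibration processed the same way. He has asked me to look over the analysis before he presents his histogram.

The solid shapes need replacing before the histogram can be interpreted. A clean ring at 480 nm can surround internal sensor that is bright at 400 nm and unresponsive to plasma membrane voltage. Including it lowers the ratio, which reads as depolarization. His blank dish contains no sensor and cannot correct this. His calibration absorbs only the average contribution, so differences in internal signal become part of the very spread he wants to measure.

He can reuse his images. He should draw a band as wide as the visible rim at 480 nm, lay it over the 400 nm image, and cut out portions that meet internal spots. With that single selection, he should calculate R = (mean F480 − background480)/(mean F400 − background400), then rebuild the calibration using the same rule.

Support for this choice of region is qualitative, so he should also widen some bands inward. If R falls, the narrower selection is safer. Finally, cells treated with 1 µM gramicidin should gather near 0 mV.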